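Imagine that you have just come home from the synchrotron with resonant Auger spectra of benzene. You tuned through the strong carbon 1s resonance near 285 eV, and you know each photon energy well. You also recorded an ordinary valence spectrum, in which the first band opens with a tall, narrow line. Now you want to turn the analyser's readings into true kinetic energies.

Most of you would reach for that narrow line. But think about what happens before the core hole decays. The nuclei start moving, and exciting one of several equivalent carbons can break the symmetry and bring in new modes. The origin keeps its binding energy, yet it may disappear into a crowd of other peaks. Choose a neighbour by mistake and your whole scale is off by that neighbour's vibrational energy.

So ask which band still looks like itself. Calibrate the ordinary spectrum, match the resolutions, and place each isolated one-hole band over its resonant partner at every photon energy. Keep the one that changes least. A broad peak you can reliably recognise serves you better than a sharp one you have lost.

Look up that peak's binding energy in your ordinary spectrum and subtract it from the photon energy. That is its true kinetic energy, so shift the entire axis to put it there. No rule tells you which band will win. Compare again for every molecule and edge, and use a calibrant gas if none holds steady.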